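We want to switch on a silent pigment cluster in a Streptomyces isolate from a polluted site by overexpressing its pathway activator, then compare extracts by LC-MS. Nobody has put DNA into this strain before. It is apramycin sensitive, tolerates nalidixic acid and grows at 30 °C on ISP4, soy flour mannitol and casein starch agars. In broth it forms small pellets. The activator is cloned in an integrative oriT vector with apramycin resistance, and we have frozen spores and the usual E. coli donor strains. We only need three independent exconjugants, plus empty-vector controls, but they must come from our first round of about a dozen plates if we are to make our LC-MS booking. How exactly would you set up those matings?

The strain is apramycin sensitive and tolerates nalidixic acid, so selection and donor removal should work. Pellets would complicate a mycelial mating, but frozen spores make that irrelevant. Methyl-specific restriction is plausible and is covered by using ET12567/pUZ8002. A missing integration site is possible, but the common sites are widely conserved, so I would keep the vector.

The familiar recipe of heat-shocked spores on soy flour mannitol was tuned on laboratory strains such as S. coelicolor. This isolate has never been mated, and growth on an agar says little about transfer on it. The medium shifts germination timing and the balance between donor and recipient, while heat shock could either help these spores or damage them. Twelve identical plates could all fail for one reason. Since only three exconjugants are needed, finding one workable condition matters more than replicating a guess.

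I would use all three agars, each containing 10 mM magnesium chloride, with heated and unheated spores. Each of those six conditions gets one activator plate and one empty-vector plate. Donor ratio and overlay time stay fixed, because a dozen plates cannot usefully cover them too.

I would grow the donors to an optical density of about 0.4 to 0.6 and wash them twice to remove antibiotics. Half the spores would get ten minutes at 50 °C in 2xYT and then cool, while the rest stay in 2xYT at room temperature. Each plate receives a separately mixed mating of about a hundred million spores and a similar number of donors. After 16 to 20 hours at 30 °C, I would overlay with 1 mg apramycin and 0.5 mg nalidixic acid, then incubate for up to ten days.

I would commit to that twelve-plate layout and pick well-separated colonies, from different plates where possible. My two checks would be restreaking on both antibiotics and confirming integration by PCR. I think first-round success is more likely than not, but I cannot predict which agar will provide it.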